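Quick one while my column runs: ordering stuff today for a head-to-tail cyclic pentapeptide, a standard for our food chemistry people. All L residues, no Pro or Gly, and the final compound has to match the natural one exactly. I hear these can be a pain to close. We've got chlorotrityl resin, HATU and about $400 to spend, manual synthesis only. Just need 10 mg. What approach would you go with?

I'd make the side-chain-protected linear peptide on your chlorotrityl resin and cyclize it in dilute solution. All-L pentapeptides are prone to dimerization and C-terminal epimerization, so make two or three precursors opened at different bonds, since the closure site often matters most.

1. Order the Fmoc amino acids, HFIP and a little DEPBT, plus piperidine, DIPEA, TFA and triisopropylsilane if you lack them. If there is a Ser or Thr, get the corresponding pseudoproline dipeptide, which encourages a turn and reverts to the natural residue in TFA.
2. Choose junctions between unhindered residues, avoiding Val, Ile or Thr at either end. Make each precursor on 0.1 to 0.2 mmol, allowing for a 10 to 20% closure.
3. Remove the last Fmoc and cleave with 20% HFIP in dichloromethane, twice for 30 minutes. Evaporate repeatedly from dichloromethane, since leftover HFIP can form an ester.
4. Test a few milligrams of each at 1 mM in DMF, comparing HATU (1.5 equivalents) with DEPBT (2 equivalents), each with 3 equivalents of DIPEA. DEPBT can take a day or more but usually epimerizes less.
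5. Scale up the cleanest by LC-MS, adding the peptide to the reagents over four to six hours. Portions by hand will do.
6. Deprotect with TFA, triisopropylsilane and water (95:2.5:2.5) for two hours, or longer for a pseudoproline, then precipitate with cold ether and purify by reversed phase. Keep the ether until you've found your product, as hydrophobic rings can stay dissolved.

If everything gives dimer, drop to 0.2 mM, then try a removable backbone Dmb or Hmb group. I'd hold back $150 for that.

Because this is a standard, the right mass isn't enough: the epimer matches it, and doubly charged cyclodimer appears at the same m/z. Check isotope spacing, and co-inject with natural material or use Marfey's analysis. Measure content by quantitative NMR before handing it over, since water and salts inflate the weight.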